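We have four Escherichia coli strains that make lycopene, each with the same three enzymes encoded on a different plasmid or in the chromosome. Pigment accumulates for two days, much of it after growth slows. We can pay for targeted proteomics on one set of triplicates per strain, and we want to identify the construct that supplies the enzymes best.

Product accumulates over the whole run, so late enzyme supply counts. Write late abundance as L = E × R, where E is early exponential abundance and R is retention. Retention reflects synthesis, degradation and dilution, so it can differ between constructs, and plasmid expression can fade despite antibiotic. An exponential sample measures only E, so ranking by it assumes equal R. Measuring L captures both factors. Therefore, harvest as each strain enters stationary phase, before density falls. Separating E from R requires an additional early harvest. This reasoning is extrapolated from limited clostridial evidence, so let final lycopene titers settle disagreements.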